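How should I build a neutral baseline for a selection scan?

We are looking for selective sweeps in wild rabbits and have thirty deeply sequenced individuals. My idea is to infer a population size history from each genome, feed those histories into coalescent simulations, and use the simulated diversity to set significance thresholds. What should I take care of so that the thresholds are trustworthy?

Your simulations inherit single-genome histories, so a false recent PSMC peak would be simulated as real and could shift your thresholds. Splitting the first time interval everywhere won't guarantee a fix, since it removes such peaks from some genomes and adds them to others.

Before simulating, fit every rabbit with the unsplit `-p "4+25*2+4+6"` as well as `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, keeping other settings equal. Compare the three and, rabbit by rabbit, pass on the history with the least extreme one-interval spikes. Don't penalize sustained rises, and allow the chosen pattern to vary among animals.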